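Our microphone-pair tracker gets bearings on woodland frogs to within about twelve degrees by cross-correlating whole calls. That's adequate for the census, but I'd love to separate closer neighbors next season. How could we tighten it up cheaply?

I'd start by correlating only the first 5 to 20 ms of each call, which contains less woodland echo. You can try that on this season's recordings, then add these in order:

1. Filter to the species' band, try GCC-PHAT weighting within it, and interpolate the correlation peak. Take the median over about ten calls per frog.
2. Widen the microphone spacing. Doubling it can roughly halve the error, although tonal calls become more prone to false peaks.
3. Add a second pair several meters away, facing across the first, to separate frogs on similar bearings. Each pair must share one recorder.

Test with calls played from surveyed positions at frog height, and face each pair broadside to the chorus, where bearings are most precise.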